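Preparing a sample doesn't necessarily stop its chemistry. I've been reading about proteins that slowly swap between single and paired forms at 4 °C. A crystallographer can isolate the pairs, leave them in the fridge, and return to a mixture that no longer crystallises. Whenever molecules can still convert, the waiting time helps to decide what is found.

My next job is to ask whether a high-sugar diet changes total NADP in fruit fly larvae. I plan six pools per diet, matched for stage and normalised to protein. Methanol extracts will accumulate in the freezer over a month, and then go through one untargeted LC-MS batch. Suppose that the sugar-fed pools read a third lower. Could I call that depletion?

My freezer month looks like that fridge, with NADP+ and NADPH as the shifting forms. Adding them together would handle a simple swap, given proper calibration, but these molecules also break down. If diet changes the extract, it may change the losses too. Such instability is the probable reason that untargeted data from cultured cells can show the wrong direction even with good replicates. For larvae I can only suspect it, but my depletion could be nothing, or a rise.

So I couldn't say yet. I'll see whether precursors and pentose phosphate intermediates fit, remembering that agreement isn't proof. Then I'll raise new larvae, since recalibrating old extracts restores nothing. I'll homogenise them in cold acetonitrile:methanol:water (40:40:20, with 0.1 M formic acid), neutralise at three minutes, and run a targeted assay for both forms that afternoon. I'll report a direction only if separate spikes of each form show a recovery difference between diets far smaller than the effect.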